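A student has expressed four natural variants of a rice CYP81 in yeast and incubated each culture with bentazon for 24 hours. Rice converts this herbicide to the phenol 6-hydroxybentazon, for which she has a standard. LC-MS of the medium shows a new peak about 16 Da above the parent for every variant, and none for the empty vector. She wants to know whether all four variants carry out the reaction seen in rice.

The natural first move is to extract the parent mass plus one oxygen and compare that peak with the standard. Whether this is enough follows from how the peak arises.

The product present at harvest equals the amount formed minus the amount consumed. Hydroxylation forms it, adding 15.995 Da. If the oxygen goes onto an aryl methyl group, the product is a primary alcohol. Losing two hydrogens then gives an aldehyde (+13.979 from the parent), and gaining another oxygen gives an acid (+29.974). That last step is effectively irreversible, so a day in yeast can leave an active enzyme with no alcohol peak. In such cases the acid must be sought too.

This sequence requires two hydrogens on the carbon bearing the hydroxyl group. Her product is a phenol, whose corresponding ring carbon has none, so that route of consumption is closed.

The ordinary analysis therefore holds. She should extract [M−H]− near m/z 255.04, against 239.05 for bentazon, and match retention time and fragments to the standard. With the control blank, a match shows that a variant performs the rice reaction. No acid search is needed.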